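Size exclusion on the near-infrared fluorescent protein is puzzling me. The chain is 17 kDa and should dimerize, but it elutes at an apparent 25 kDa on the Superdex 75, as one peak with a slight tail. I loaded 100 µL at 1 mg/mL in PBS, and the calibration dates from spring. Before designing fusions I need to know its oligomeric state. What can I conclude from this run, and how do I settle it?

This run can't settle the oligomeric state. An apparent 25 kDa falls between monomer and dimer, and elution depends on shape as well as mass. My bet is a dimer that runs late, because it is compact, sticks slightly to the resin or partly dissociates on dilution. Either of the last two would explain the tail. An elongated monomer, especially with a floppy tag, is also possible, and the calibration may have drifted.

I would do the following:

- Run fresh standards in PBS, including ovalbumin (44 kDa), carbonic anhydrase (29 kDa) and myoglobin (17 kDa).
- Inject 100 µL at 0.1, 1 and 5 to 10 mg/mL. Earlier elution at higher concentration indicates reversible association, while a fixed position suggests one stable species.
- Repeat with 500 mM NaCl. An earlier, sharper peak suggests ionic sticking.
- Get SEC-MALS for a shape-independent mass, or use analytical ultracentrifugation, which can also give a dissociation constant. Failing those, crosslink with BS3 and run a gel beside a known monomer.

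Monitor both 280 nm and the chromophore peak, since apo and holo protein may behave differently.

Meanwhile, design as though it dimerizes, because even weak association matters on membranes or oligomeric partners. If that would be a problem, use a tandem dimer or an established monomer such as miRFP670nano3.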